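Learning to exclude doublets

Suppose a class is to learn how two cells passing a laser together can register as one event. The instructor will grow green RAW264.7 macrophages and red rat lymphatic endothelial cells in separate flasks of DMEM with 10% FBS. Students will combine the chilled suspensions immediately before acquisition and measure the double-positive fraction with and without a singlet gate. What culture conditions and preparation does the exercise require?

Growing cells in 10% FBS is standard practice, and its weakness appears when these two cell types are co-cultured to obtain hybrids. With at least one rat lymphatic line, serum leaves very few double-positive candidates. A fusion assay therefore moves the attached cells into serum-free DMEM with 1% BSA for five days, with counts and microscopy to establish what the signal represents.

In this exercise, however, the cells first meet in a cold tube moments before measurement. There is no period of co-culture and no need for hybrids. Double-positive events will chiefly be cells that stick together or cross the laser at the same time, which is just what the students need to see.

Run each cell type alone to set compensation and color boundaries. Acquire the mixture, exclude dead cells and record the double-positive fraction. Then plot forward-scatter height against area, gate on the main diagonal and record the fraction again. For this class, grow both flasks in their usual serum right up to harvest.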